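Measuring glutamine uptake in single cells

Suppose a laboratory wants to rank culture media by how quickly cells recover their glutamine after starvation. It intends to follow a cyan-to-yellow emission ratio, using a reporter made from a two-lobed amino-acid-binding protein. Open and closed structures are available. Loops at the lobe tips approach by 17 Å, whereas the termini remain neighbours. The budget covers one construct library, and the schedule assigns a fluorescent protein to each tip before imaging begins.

Recovery rates require a responsive reporter, and that library is better spent on terminal fusions. Two bulky insertions can impair folding or closure, even where small dyes are tolerated. Nor must the fluorophores move apart. In E = 1/[1 + (r/R0)^6], r is their separation, but R0^6 is proportional to the orientation factor κ², which ranges from 0 to 4. Reorientation probably explains why adjacent termini can give good sensors.

Build donor–linker–intact protein–linker–acceptor, and cross every native and circularly permuted donor with every such acceptor, because successful pairings are hard to predict. Record spectra at low and high glutamine, keeping clones whose two peaks reproducibly move in opposite directions. Either sign is acceptable. Vary each linker independently over three, five and seven residues, and confirm reversible FRET by donor lifetime.

Before converting ratios into rates, titrate glutamine, competing amino acids and mixtures, then recalibrate in the cytosol. The preference for termini rests on limited evidence, so if the screen fails, try exposed loops away from the pocket.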